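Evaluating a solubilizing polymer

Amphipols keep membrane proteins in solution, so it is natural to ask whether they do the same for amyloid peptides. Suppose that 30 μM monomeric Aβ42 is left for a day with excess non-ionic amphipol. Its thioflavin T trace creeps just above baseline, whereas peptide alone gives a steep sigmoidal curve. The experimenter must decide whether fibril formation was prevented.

The trace cannot decide this, because brightness depends on dye access as well as fibril mass. Fibrils grown in amphipol can be plentiful yet dim, possibly through polymer coating, although that mechanism is unproven. The same polymer gives a similarly low signal when it traps detergent-formed oligomers and really does keep them free of fibrils.

Once the control has aggregated, negatively stain both samples and a polymer blank, and compare several fields by electron microscopy. Numerous fibrils in the dim sample show that the dye is under-reporting. Claim suppression only if the images agree.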